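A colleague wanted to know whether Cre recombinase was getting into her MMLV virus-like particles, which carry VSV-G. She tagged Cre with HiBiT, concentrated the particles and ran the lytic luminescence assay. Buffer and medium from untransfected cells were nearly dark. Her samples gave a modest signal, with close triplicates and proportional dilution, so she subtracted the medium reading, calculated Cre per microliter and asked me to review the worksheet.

The worksheet does not yet show that Cre is present. MMLV/VSV-G particles can give light in this assay without any HiBiT, and neither blank contains them. That background can replicate and dilute neatly, and could be her whole signal. She should make about three independent preparations with untagged Cre, concentrate them identically and read them beside her samples. After subtracting buffer, she should scale their readings to her sample's p30 capsid input and subtract their mean. Only a remainder exceeding three standard deviations of those controls should be quantified. Otherwise, Cre is undetected above particle background.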